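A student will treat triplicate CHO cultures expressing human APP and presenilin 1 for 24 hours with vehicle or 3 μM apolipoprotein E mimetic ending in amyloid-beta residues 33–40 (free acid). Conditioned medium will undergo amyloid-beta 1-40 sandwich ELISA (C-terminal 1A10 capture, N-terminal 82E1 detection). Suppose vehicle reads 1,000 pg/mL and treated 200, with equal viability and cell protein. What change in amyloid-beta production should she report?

The detail to look at is the end of her peptide. Antibody 1A10 distinguishes amyloid-beta 1-40 by recognising the C-terminus ending at valine 40. A mimetic ending in residues 33–40 with a free acid presents that same terminus, so it should compete for the capture antibody. It lacks the N-terminal epitope for 82E1, so every site it occupies gives no signal. Washing won't rescue this, because the uncaptured amyloid-beta washes away too.

The amounts make this serious. Amyloid-beta at 1,000 pg/mL is about 0.23 nM, so 3 μM mimetic is a roughly 13,000-fold excess, and also far exceeds the capacity of an ordinary coated well. Some peptide will be degraded or taken up over 24 hours, and its affinity may be lower than that of full-length amyloid-beta. Even so, just 1% surviving would leave 30 nM, over a hundredfold excess. Competition could readily explain the whole fall to 200 pg/mL. Equal viability and cell protein argue against cell loss, but say nothing about what happens in the ELISA well.

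She should not report an 80% reduction, or any figure for production, from these data. The drop is most likely dominated by assay interference, and any real effect is unknown. She can check by adding mimetic to cell-free vehicle-conditioned medium just before assay, titrating up to 3 μM, and by measuring recovery of known amyloid-beta added to treated medium. Simple dilution is not a dependable fix at this excess. She should then remeasure with a method that avoids the competition, such as 82E1 capture with a thorough wash before C-terminal detection, or N-terminal immunoprecipitation followed by mass spectrometry, confirming recovery with mimetic present. If a decrease remains, measuring soluble APP-beta and APP C-terminal fragments would help distinguish reduced production from increased clearance.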